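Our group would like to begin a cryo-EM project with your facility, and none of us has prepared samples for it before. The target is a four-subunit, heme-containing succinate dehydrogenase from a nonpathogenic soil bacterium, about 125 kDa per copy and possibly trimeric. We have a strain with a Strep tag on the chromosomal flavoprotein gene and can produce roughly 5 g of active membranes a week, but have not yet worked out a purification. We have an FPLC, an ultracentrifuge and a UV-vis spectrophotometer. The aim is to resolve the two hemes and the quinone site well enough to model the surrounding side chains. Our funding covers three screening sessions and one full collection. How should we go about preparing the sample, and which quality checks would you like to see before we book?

We would start with Strep affinity purification and gel filtration in LMNG, aiming for a map at 3 Å or better. Work at 4 °C.

- Solubilize membranes at 5 to 10 mg/mL protein in 1% LMNG, 50 mM Tris pH 8 and 150 mM NaCl for an hour, then spin at 100,000 g for 45 minutes. Try DDM if extraction is poor.
- Block biotinylated proteins with avidin, bind to Strep-Tactin, wash in 0.01% LMNG and elute with 2.5 mM desthiobiotin (50 mM biotin for XT resin).
- Run Superose 6 in 0.003% LMNG, keeping trimer and monomer separate. Concentrate to 2 to 5 mg/mL with a 100 kDa cutoff, aiming for 50 µL of fresh sample.

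Before booking, please send us these from two preparations:

- We need a gel showing all four subunits (unboiled, since membrane subunits aggregate) and a symmetrical peak on reinjection after two days.
- Reduced minus oxidized spectra should support two hemes per copy.
- Succinate:quinone activity should respond to a quinone-site inhibitor.
- Negative stain should show uniform particles.

Use the first screen for concentration and ice, the second for optimization, and the third for a trial dataset, saving the best grids for collection. Favor the trimer for its size and symmetry, and add a quinone analog or inhibitor before freezing, since native quinone can wash out. If detergent destabilizes the complex, switch to nanodiscs.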